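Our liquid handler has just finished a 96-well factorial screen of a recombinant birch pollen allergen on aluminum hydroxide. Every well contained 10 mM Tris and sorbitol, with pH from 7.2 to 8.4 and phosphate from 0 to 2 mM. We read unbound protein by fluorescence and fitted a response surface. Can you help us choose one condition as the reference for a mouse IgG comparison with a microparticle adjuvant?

The usual choice is the adsorption peak, but binding does not rank immunogenicity, and all your wells are low in salt. Such alum can bind well yet immunize weakly, favoring the microparticles. Rerun the best conditions with 140 mM final NaCl, checking solubility, epitopes and binding. Roughly three-quarters bound is enough. Then choose by mouse IgG at three antigen doses covering a hundredfold range, with aluminum fixed. Support for the salt effect comes from only one antigen, so retain a low-salt arm if possible. Otherwise, use the salted reference alone.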